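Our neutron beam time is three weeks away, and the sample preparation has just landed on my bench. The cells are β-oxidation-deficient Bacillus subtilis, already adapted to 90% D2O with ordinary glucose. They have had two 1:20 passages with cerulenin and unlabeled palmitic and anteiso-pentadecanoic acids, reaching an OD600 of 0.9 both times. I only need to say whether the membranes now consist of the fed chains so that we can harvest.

I cannot say that yet, because all I have is turbidity. One part in 400 is what the cells would inherit, but anything they made since the drug went in comes on top of that. Getting adapted cells free of native chains may take five to eight transfers. Continued synthesis during adaptation is a plausible, untested reason, and the range itself is only a loose guide.

Today I will make methyl esters from the current culture for GC/MS, and I will repeat that at each transfer. Iso-branched chains and anteiso-17:0 can only have come from the cells. In this medium, homemade palmitate will also be partly deuterated, so its broader, earlier peak and its mass spectrum will separate it from the feed.

Every transfer gets fresh cerulenin and a companion tube with drug but no fatty acids, which must not grow. I will harvest once the native signals fall below what our contrast can tolerate, then measure that pellet too. A plateau sends me back to titrating the drug.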